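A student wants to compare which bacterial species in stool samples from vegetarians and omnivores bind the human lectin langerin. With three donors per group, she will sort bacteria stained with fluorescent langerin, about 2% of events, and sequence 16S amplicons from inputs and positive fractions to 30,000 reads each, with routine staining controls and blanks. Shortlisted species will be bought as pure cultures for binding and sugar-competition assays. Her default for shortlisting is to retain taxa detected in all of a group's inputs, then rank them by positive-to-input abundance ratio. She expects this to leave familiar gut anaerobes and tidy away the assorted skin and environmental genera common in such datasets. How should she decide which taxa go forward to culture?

A sorted fraction contains little DNA, so reagent and sorter contaminants are a risk, but the blanks provide a direct check on those. Staining controls address nonspecific fluorescence, and the pure-culture assays will test binding itself. The remaining question is what the input filter would lose.

Requiring detection in every input works when the organisms of interest are abundant enough to be sampled reliably. Sorting changes that condition, because a 2% gate can enrich a binder up to about fiftyfold. A species at 0.002% of the input gives an expected 0.6 reads out of 30,000, yet could give 30 reads in the positive fraction. Its chance of detection is about 45% in one input and only 9% in all three. The filter would therefore usually discard this strong binder even if every donor carried it, and culture assays cannot recover a species that was never bought.

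Nor does a skin or environmental name establish contamination. Organisms from food, the mouth and skin reach stool in small numbers, and langerin, a receptor of skin and mucosal Langerhans cells, could plausibly recognize them. Food-borne organisms might even account for a dietary difference. Both a rare binder and a contaminant can be missing from the input, so that absence cannot distinguish them.

She should therefore drop the input-detection requirement and shortlist from the positive fractions, retaining taxa that recur in at least two donors of a group and stand clearly above the blanks and staining controls, whatever their usual habitat. These should be ranked by a lower confidence bound on enrichment within each donor, treating input zeros as below detection. The highest-ranked taxa that can be resolved to species go forward to culture, including any skin or environmental organisms that qualify.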